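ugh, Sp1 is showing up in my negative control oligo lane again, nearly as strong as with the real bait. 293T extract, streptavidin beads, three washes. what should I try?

My first bet is that the control still contains an Sp1 site. Check both strands, including flanks, linkers and junctions, for GC or GT boxes. Scrambling a GC-rich bait easily creates another, and a single substitution may leave plenty of binding. If so, redesign it with several changes in each site's core.

If the sequence is clean, run beads alone, an unrelated duplex of lower GC content, your control and your bait side by side.

1. If Sp1 binds every DNA, you need more competitor. Preincubate the extract for 15 minutes with poly(dI-dC), trying 10, 50 and 100 µg/ml. Poly(dA-dT) is worth trying if the bait signal suffers.
2. If it binds bare beads, block with 0.5% BSA, preclear the extract and include 0.1% NP-40. Spin thawed extract hard, and move the beads to a fresh tube at the last wash.
3. If it binds only your control and bait, the control has a cryptic site, so replace it.

Then try five washes, comparing 150 and 250 mM salt. Load a dilution series too, since a saturated blot can hide a large difference.

If the lanes still match, add a 20- to 50-fold excess of free wild-type or mutant Sp1 consensus duplex. If wild type competes no better, your bait signal is probably nonspecific too.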